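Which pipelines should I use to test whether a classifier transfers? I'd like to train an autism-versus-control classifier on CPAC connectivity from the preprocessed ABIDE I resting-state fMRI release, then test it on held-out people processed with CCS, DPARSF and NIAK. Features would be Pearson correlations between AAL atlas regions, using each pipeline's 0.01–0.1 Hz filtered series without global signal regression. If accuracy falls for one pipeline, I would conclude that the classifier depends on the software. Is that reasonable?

**Best answer:** Sort out the inputs first. In this release's controls, NIAK's "filtered" series without global signal regression aren't band-passed and equal its unfiltered series. The other three pipelines do filter. Your NIAK test would change software and filtering together.

Whether the autism participants' files share the fault remains unsettled, so check a few people from each diagnostic group in every pipeline. Subtract unfiltered from filtered series. A maximum absolute difference of zero means the option changed nothing. Next, plot power spectra with each site's repetition time. Real filtering gives a sharp drop above 0.1 Hz, which tells you whether identical files are both filtered or both unfiltered. Confirm any fault across your sample.

Provided the unfiltered files lack that drop, build both training and test features from unfiltered AAL series. This removes the confound, although NIAK's much weaker connectivity in controls persists for unknown reasons. Check its region ordering and alignment before interpreting poor transfer.

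Measure accuracy before and after matching, and base your conclusion on the matched run.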